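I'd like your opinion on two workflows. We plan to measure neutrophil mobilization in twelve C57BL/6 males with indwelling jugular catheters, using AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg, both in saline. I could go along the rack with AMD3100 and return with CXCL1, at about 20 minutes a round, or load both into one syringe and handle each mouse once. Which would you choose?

Most people would worry about hitting a vein twice, but your catheters remove that difficulty.

What really separates the workflows is whether two drugs begin acting together. Timing is part of an exposure, just as amount is, and an animal may withstand two disturbances in succession that it cannot withstand at once. A shortcut in handling can thus amount to a different treatment.

Your single syringe is such a shortcut. At these doses, AMD3100 and intravenous CXCL1 arriving together can kill mice quickly, whether or not they carry a mutation, so saving one round could cost you the animals and their data. Nobody knows why, and not every lab sees it, but the same amounts have been tolerated when spaced.

Take the two rounds, with AMD3100 first. Time the 20 minutes for each mouse, because your pace along the rack will vary and shorter gaps aren't known to be safe. Flush the catheter after AMD3100 so that none is left to go in with the CXCL1, and give controls vehicle on the same timetable.

Confirm this in a few mice before doing all twelve. Fix humane endpoints in advance, keep them in sight after CXCL1, and stop if they become unwell. They should stay healthy while their neutrophils rise about 10- to 14-fold.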